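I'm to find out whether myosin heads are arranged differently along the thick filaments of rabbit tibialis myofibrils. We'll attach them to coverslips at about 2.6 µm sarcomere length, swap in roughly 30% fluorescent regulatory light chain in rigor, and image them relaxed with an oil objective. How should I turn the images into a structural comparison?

Some of my sites will lie in the open during treatment and others deep in a mesh. Buried material tends to escape whatever is added outside. That's probably why lysozyme given to intact bacteria can leave wall-binding proteins contaminating a purification: wall it can't get at would survive and hold them together.

My mesh is the overlap region, and I could mistake its weak labeling for differently arranged heads. I might hope that strained cross-bridges would give up their light chains faster, but in psoas access apparently dominates, and the P-zone, near the filament center, can be brightest. Labs don't all agree, and tibialis needs its own check.

I'll log sarcomere length at exchange, measure the point spread function, and compare uniform with zone-by-zone density fits. A batch exchanged at a longer length should have a wider bright center if access is responsible, though that's untested. The structural comparison will come from polarized images, converted to intensity-normalized orientation and fitted with each zone weighted by its brightness.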